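An hour in hot, dilute acetic acid releases lipid A from the surface molecules of many bacterial strains. Yet material from another strain of the same species can remain largely uncut, possibly because its sugars differ, and yield well only after harsher treatment.

Proteins being encased in silica for dry storage vary too. The standard buffer captures basic proteins but can give almost no powder with acidic ones, probably because they attract silica poorly. Another buffer can rescue them. In both cases, a uniform recipe shortchanges whichever sample it happens not to suit.

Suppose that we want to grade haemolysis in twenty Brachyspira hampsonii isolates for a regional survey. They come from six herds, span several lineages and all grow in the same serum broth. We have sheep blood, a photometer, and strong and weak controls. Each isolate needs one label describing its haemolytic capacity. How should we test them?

Diverse candidates are to be ranked, and it is tempting to choose one condition for all. Any candidate that performs best elsewhere would then be underrated. Harvest density is our counterpart of the acid treatment or buffer, and a capable isolate harvested at the wrong point would enter the survey as weak.

In the related B. hyodysenteriae, for unknown reasons, an isolate weak on agar and at OD600 0.25 can equal the strong reference at about 0.55. In B. hampsonii this is only a suspicion, so test it. Use pilot growth curves to choose an early and a later harvest, and assay supernatants on washed sheep erythrocytes beside density-matched controls. Sample later still if activity is rising, and record an isolate as weak only if it stays clearly below the reference throughout.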